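Qualify a new source of CHIR99021 by karyotype before switching

In rat embryonic stem cells grown in 2i medium, changing the source of the GSK3 inhibitor CHIR99021 can sharply increase aneuploidy in as few as three passages. This can happen with both products labelled at least 95% pure and no obvious change in growth or death. If you switch on matching labels and healthy-looking cultures, half or more of the cells you target or inject may have lost or gained chromosomes.

A harmful product can contain related compounds not detected in a good one. These may increase GSK3 inhibition and disturb chromosome segregation, but that explanation isn't established, and a contaminant could instead act independently of GSK3.

Either way, keep your working cells in the proven product, which preserves euploidy better than a harmful one. If you need to change source, reserve some proven inhibitor and unexposed frozen cells, and allow about a week plus karyotyping for this workable comparison.

Split one unexposed, karyotyped vial between old and new CHIR99021, both at 3 µM with 0.5 µM PD0325901. Passage every 48 hours at least three times, then karyotype about 55 metaphases each, preferably blind. This should usually detect a 25-percentage-point drop in euploidy, but cannot show why. Put a 95% confidence interval on the difference. If euploidy clearly falls, reject the new product. If both cultures are poor, examine the stock, shared reagents and spreads. If the result is unclear, repeat with another thaw and more metaphases.

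The effect occurs in rat lines of several genetic backgrounds, at lower and higher passage numbers. Whether it extends to other doses or species isn't established, nor whether it reflects a supplier or a single bad lot. Record both supplier and lot with each karyotype, and consider testing new lots too.

Routine karyotyping is enough when you open another properly stored aliquot of a lot already qualified on your line. Expect some aneuploidy even with a good product, roughly a sixth to a third of cells, with high-passage lines likely toward the upper end. If a high-passage line is already too aneuploid and stays so in the proven inhibitor, return to an earlier stock or subclone rather than change supplier.

If your cells have already grown in a harmful product, restart from unexposed cells in the proven one, since recovery of exposed cultures isn't established. Switch to a new source only if euploidy meets your experiment's threshold and the interval excludes a drop you would find unacceptable.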